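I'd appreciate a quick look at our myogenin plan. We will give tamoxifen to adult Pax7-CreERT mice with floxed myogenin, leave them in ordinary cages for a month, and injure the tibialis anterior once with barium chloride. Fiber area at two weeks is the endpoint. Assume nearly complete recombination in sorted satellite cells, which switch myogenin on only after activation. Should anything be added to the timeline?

Your timeline is fine. I would consider an earlier, preparatory injury if resting satellite cells kept the target protein after its gene was deleted and lost it only once the muscle had regenerated.

Your cells don't make myogenin until they activate, and by then the gene will be gone. They have no existing supply to bring into the first repair. Give Cre-negative floxed littermates and Cre-only mice the same tamoxifen and barium chloride, injure once, and measure the fibers at two weeks as you intended.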